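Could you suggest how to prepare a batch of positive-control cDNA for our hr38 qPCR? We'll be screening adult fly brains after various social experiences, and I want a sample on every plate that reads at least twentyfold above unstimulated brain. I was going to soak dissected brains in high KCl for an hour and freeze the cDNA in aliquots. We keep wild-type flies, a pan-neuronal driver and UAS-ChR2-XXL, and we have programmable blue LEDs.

Make this control by stimulating living ChR2-XXL flies. An hour of KCl lifts hr38 only about twofold in dissected brains, while inducing mostly stress genes, so a perfectly good plate would miss your threshold. For KCl work, 90 minutes is the better harvest, with more genes induced and larger changes, but hr38 still responds less than it does in light-stimulated animals. In those, you can expect a rise of roughly a hundredfold, and about tenfold for sr.

1. Cross your driver to UAS-ChR2-XXL and collect adult offspring.
2. Give them food containing 0.4 mM all-trans-retinal for one day in the dark.
3. Deliver 30 seconds of blue light as 5 ms pulses at 10 Hz. Leave some siblings unlit for the baseline sample.
4. Return the flies to darkness for 60 minutes, which is long enough with this stimulus.
5. Dissect pools of 8–10 brains, extract RNA, and reverse-transcribe both groups together.

Measure the lit-to-unlit hr38 ratio after normalizing to your reference gene. Then aliquot both cDNAs and run the pair on every plate.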